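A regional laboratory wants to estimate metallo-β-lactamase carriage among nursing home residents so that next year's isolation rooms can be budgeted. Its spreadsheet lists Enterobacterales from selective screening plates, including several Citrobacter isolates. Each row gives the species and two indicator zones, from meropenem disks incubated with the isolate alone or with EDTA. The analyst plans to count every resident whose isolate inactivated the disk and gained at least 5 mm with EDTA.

Each zone reflects only how much meropenem survived incubation. Until the drug runs low,

drug destroyed ≈ activity per cell × average cell number × time.

Cell density here is about 500 times that of an MIC test, so a weak chromosomal serine enzyme, such as SED-1 of Citrobacter sedlakii, can drain the disk. EDTA can shrink the product by inhibiting a metalloenzyme or, possibly, by helping meropenem suppress susceptible cells. A 5 mm gain cannot distinguish these routes. The second is inferred and its frequency unknown, so no correction factor exists, and isolates need individual checks.

Obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR, and count resistant isolates with a metallo-β-lactamase gene as confirmed. The remainder cannot simply be subtracted, because IMP-27 producers can have low MICs and negative PCR.

For these, target the activity term. Repeat the assay with imipenem and imipenem-relebactam, including serine and metalloenzyme controls. Recovery with relebactam supports serine activity. Sequence unresolved isolates, maintaining precautions meanwhile.

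With C confirmed carriers, U unresolved and N residents screened, budget on detected carriage between C/N and (C + U)/N.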